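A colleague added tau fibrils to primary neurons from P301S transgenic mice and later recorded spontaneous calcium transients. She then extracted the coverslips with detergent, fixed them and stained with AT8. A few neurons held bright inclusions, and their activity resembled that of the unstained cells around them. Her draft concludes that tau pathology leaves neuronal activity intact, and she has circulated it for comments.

The conclusion requires healthy neighbours, which this stain cannot establish. In seeded P301S transgenic neurons, extraction can remove widespread diffuse and punctate AT8 signal. If a fraction f of the controls is equally impaired, only (1 − f) of the true difference remains.

She should first record seeded and unseeded cultures, both P301S and wild-type, and ask whether inclusion-negative neighbours behave like unseeded P301S neurons. A deficit could reflect hidden pathology or network effects.

To choose a stain, she should pilot AT8 with a neuronal marker, fixing in detergent-free 4% paraformaldehyde and permeabilising afterwards. If this separates seeded from unseeded P301S cultures, she should stain recorded coverslips likewise and score them blind as inclusion-bearing, early-pathology or apparently unaffected, against the unseeded baseline. If AT8 is high regardless of seeding, as can happen with viral overexpression, she should score inclusions with MC1, pFTAA or extraction and omit the early class.

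Evidence for this hidden staining is thin, and labs disagree about whether seeding alters activity, so she needs to check both in her cultures.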